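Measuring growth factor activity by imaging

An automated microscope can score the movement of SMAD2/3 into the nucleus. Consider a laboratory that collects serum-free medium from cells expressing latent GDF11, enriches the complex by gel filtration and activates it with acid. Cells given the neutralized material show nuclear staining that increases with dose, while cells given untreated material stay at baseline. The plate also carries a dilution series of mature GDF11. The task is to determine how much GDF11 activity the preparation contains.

These images arise whenever a ligand activates SMAD2/3, whether it is GDF11, an activin or TGFβ. Gel filtration leaves host proteins in the pool, and a latent contaminant would also be silent before acid and dose-dependent afterward. Direct calibration would count it as GDF11.

The essential step is to image non-saturating dilutions with and without 100 nM GASP1, which selectively blocks GDF8 and GDF11. Verify that it silences a comparable dose of standard. Because the curve is nonlinear, convert each nuclear score to GDF11 equivalents first, then calculate:

GASP1-sensitive activity = (equivalents without GASP1 − equivalents with GASP1) × dilution factor.

Alongside the sample, hold buffer and identically purified, equally concentrated empty-vector medium at pH 2.5 for one hour, then neutralize. This mock should resemble the GASP1-resistant signal. Check additivity through agreement between dilutions and recovery of standard spiked into activated mock. Confirm without acid on cells transfected a day earlier with the activating protease TLL2, including mock, GASP1 and no-TLL2 controls.

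Evidence on this background is limited, so measure it in every preparation and purify further if it dominates.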